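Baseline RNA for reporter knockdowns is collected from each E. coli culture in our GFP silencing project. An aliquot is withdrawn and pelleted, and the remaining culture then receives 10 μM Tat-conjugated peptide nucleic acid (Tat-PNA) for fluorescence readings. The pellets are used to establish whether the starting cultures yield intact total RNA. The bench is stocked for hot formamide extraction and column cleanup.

1. Extract these pellets with hot formamide as usual, because they were collected before dosing. The rRNA size shift that calls for lysozyme lysis arises when cells have been exposed to intact Tat-PNA, and these never were.
2. Purify the RNA on columns to remove lysis reagents.
3. Run equal masses on a denaturing gel so that lanes are comparable.
4. Accept samples with sharp, aligned 23S and 16S bands. Troubleshoot poor lanes as ordinary culture, handling or gel problems, since conjugate added later cannot affect them.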